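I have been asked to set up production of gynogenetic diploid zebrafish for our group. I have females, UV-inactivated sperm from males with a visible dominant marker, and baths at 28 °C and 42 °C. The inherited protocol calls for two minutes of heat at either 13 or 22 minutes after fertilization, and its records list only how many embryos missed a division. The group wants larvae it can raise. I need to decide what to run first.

My first impulse is to take whichever time stalled more embryos. But both times can block centrosome duplication while DNA keeps replicating, so those records speak only to doubling. I need to know about damage, and that depends on what the zygote is doing when I heat it.

At 13 minutes I would hit converging pronuclei, and at 22 I would hit early mitosis. Both are sensitive. I want the couple of minutes after fusion and before prophase, so 18 minutes is my default.

Our embryos could run slightly fast or slow. I will fix an unheated series every two minutes from minute 10 to minute 30 and stain DNA plus α- and γ-tubulin. Then I will bracket the end of fusion in two-minute steps, using siblings from several clutches and retaining both inherited times.

My sheet needs columns for treated, cleanly stalled at either cleavage, normal at one day, and swim bladder inflated by days five to seven. I will also check for 50 chromosomes and no paternal marker.

I should not promise more adults, since that benefit has not been established.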